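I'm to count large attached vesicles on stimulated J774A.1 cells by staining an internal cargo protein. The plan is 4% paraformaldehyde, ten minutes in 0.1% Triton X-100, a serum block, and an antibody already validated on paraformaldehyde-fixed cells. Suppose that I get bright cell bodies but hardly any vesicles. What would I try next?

The obvious suspect would be fixation masking the epitope, but the antibody's validation rules that out.

What bothers me is that I'm asking something perched on a surface to survive an extraction. The weakest associations fail first, and afterwards seem never to have existed. In mildly heated yeast, a protein can form visible foci yet be missing from the granule pellet, probably because lysis shakes it loose. My Triton would likewise leave handsome, bare cells, and I'd wrongly blame poor secretion.

So I'd use far less detergent. Fixed vesicles can come off at a mere 0.01% SDS plus 0.004% Triton. On fresh coverslips I'll try 0.0015% SDS plus 0.0006% Triton in PBS, for 8 minutes at room temperature, with one gentle wash and no further detergent. I could still lose half, so I'll compare transmitted-light counts after fixation and after staining, and call my stained counts underestimates.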